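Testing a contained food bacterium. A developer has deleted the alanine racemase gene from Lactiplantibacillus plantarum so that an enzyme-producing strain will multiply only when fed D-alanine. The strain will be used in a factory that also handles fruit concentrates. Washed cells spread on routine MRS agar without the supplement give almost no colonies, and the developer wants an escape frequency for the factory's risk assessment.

A colony count detects only those escapees that survive on the plate. Since D-alanine is needed for peptidoglycan, a partly independent cell may lyse on routine agar yet grow in surroundings that support it osmotically. In E. coli, the undercount can be about an order of magnitude. Evidence beyond that species is thin, so measure the difference directly instead of multiplying by ten.

Prepare routine agar and a protective version. Final concentrations of 100 g/L sucrose and 5 mM magnesium sulfate, sterilized apart from the base, are a starting point borrowed from E. coli. Check that the strain grows well on both when supplemented.

Divide each of several washed, independent cultures between the two agars, using supplemented plates for viable counts and unsupplemented plates for escape. Incubate at the usual growth temperature until colony numbers settle. Subculture candidates on whichever selective agar produced them.

For each agar, report confirmed escapees per viable cell with a confidence interval, or a 95% upper bound of 3/N when N cells yield none. The risk assessment should use the larger frequency.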